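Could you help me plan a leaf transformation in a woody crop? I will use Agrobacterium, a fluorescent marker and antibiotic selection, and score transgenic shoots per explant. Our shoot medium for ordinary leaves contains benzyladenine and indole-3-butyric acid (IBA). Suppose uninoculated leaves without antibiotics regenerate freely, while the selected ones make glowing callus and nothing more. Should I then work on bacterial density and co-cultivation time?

Calling that an infection problem would overlook the glowing callus, which shows that gene transfer is taking place. Good regeneration from ordinary leaves does not guarantee transgenic shoots, and adjusting only infection or your present hormone doses can miss a productive medium.

In leaves of the grapevine Podarok Magaracha under kanamycin, benzyladenine with IBA gives transformed callus without transgenic plants. Extra IBA fails, while about 0.4 mg/L indole-3-acetic acid (IAA) in its place gives occasional transgenic shoots. That benefit isn't established for other plants or selection agents, so test it in yours.

Divide one inoculated batch between your current medium and a version with 0.4 mg/L IAA replacing IBA. Match selection and lighting, and compare independent marker-positive shoots per explant. Begin with several hundred explants on each and adjust, because near-zero counts on both are inconclusive. Expect low yields even if it helps, and count confirmed plants separately.

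If your cultures stop at callus, make this comparison your next experiment.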